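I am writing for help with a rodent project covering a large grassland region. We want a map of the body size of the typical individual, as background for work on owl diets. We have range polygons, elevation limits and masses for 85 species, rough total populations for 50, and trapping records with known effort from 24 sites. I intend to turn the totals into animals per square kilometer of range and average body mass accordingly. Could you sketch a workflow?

Your densities would give each rodent a single value across its entire range, although it may swarm in one valley and barely persist in the next. Such weights can hand a cell's mean to the wrong species, and they would also cost you the 35 species without totals. Counting all species equally biases the mean only insofar as local abundance covaries with size, and that link can be very weak. I would therefore work as follows.

1. Trim all 85 ranges to their elevation limits and lay them over an equal-area grid, matching the season of your trapping where relevant.
2. Take the logarithm of each mass and call it t. For a cell with S species, map Σt/S. This is your main result, even though your question concerns individuals.
3. Convert captures to catch per unit effort, n. At each site, correlate log n with t among the species caught. If small species are consistently far commoner, your map will underrepresent them.
4. Reserve widely separated sites for testing and compute Σnt/Σn at each. Regress the mapped values on these, recording R² and slope.
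5. Try your density weights against the same sites. Then rerun both versions on just the 50 species with totals, so that a change in species coverage cannot pass for an effect of weighting. Switch only if the densities validate better.

Expect the map to flatten the real gradient, perhaps to less than half, with the highest values underestimated. Getting the number of species right is no reassurance, because the mapped species may differ from those on the ground.

This advice rests mainly on North American winter birds at about 20 km resolution, so the trapping comparison is essential for rodents. Remember that species differ in how readily they enter traps. Wherever you trust your local abundances, use them directly.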